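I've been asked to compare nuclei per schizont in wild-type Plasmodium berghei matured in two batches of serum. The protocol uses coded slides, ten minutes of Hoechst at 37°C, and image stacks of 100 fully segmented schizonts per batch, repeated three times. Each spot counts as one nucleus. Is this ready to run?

Scorer bias is the obvious concern, but the slides are coded.

I do notice that an appearance is being accepted for a completed process, which inflates success if the appearance can persist through failure. A thawed protein can give a flat light-scattering trace, for instance, while nearly all of it is insoluble. In schizonts arrested before segmentation, several Hoechst foci may occupy one nucleus and conceal a failed final division.

That error requires cells whose last division is still outstanding. Mine will be fully segmented, so that division is over and each nucleus holds one genome. A spot is a fair count of a nucleus in either serum. I'll run the protocol as written and report nuclei per segmented schizont from Hoechst alone.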